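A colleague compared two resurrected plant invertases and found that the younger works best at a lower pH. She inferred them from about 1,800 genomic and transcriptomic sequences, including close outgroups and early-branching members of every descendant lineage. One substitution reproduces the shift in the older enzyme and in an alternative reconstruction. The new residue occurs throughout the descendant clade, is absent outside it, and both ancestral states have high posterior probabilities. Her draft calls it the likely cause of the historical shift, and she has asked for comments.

Her conclusion is justified. A successful mutant can mislead about history when only a few descendants are sampled, because their separate, later gains may be reconstructed as one ancient event. Here the sampling is already dense within lineages, and even the earliest-branching descendants carry the residue while the outgroups lack it. Together with the well-supported ancestral states, that points to one origin on the branch she tested. Her assays establish the effect in two backgrounds. She needs no further sequence collection and should submit with "likely cause" as written.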